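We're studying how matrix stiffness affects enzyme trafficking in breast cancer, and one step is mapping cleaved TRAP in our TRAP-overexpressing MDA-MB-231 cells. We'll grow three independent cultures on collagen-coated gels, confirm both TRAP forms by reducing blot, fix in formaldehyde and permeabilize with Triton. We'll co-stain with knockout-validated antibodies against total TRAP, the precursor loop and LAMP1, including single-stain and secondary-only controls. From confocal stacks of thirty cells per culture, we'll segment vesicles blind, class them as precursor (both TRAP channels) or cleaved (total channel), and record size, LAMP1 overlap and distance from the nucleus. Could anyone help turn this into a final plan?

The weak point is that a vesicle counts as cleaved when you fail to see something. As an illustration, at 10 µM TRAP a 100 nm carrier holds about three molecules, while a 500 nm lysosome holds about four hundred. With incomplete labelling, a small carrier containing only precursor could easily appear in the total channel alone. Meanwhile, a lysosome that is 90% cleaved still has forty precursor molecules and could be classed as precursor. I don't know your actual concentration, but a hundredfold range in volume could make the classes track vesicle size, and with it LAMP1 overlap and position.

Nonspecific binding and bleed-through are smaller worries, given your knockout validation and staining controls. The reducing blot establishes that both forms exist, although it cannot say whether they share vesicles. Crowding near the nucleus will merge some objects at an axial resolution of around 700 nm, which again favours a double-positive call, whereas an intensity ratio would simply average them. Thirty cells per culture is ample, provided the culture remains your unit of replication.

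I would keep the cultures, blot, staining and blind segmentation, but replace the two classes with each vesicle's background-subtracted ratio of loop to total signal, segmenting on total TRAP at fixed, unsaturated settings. A ratio helps with brightness, but it still assumes that the antibody can reach every intact loop. What would these same vesicles look like if they held only precursor? Folding or a bound partner could conceal the epitope, although theory cannot say whether that happens. It has been found experimentally that vesicles can be total-positive and loop-negative even in cells with no cleaved band. Masking is the suggested explanation, on limited evidence.

So include parental or mock-transfected cells, confirmed by reducing blot to contain precursor without detectable cleaved TRAP, with their trafficking left undisturbed. Stain them on matching gels and compare vesicles of similar size and total intensity, leaving the dimmest unclassified. A loop deficit confined to cells with cleavage would support your assignment. Should the control share the deficit, or prove too faint to judge, map size, LAMP1 overlap and nuclear distance against loop accessibility and leave the isoform unnamed.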